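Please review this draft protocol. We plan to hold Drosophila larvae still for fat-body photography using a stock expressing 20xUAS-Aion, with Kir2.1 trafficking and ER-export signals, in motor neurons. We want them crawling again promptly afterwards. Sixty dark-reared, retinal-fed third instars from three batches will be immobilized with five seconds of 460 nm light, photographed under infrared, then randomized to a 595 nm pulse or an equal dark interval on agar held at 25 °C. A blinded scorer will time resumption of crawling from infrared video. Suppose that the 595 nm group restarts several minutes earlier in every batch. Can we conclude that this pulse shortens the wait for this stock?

We start with larvae that have been fed retinal and kept dark, so Aion should be functional and mostly closed. Blue light opens a long-lived anion conductance, the motor neurons are silenced, and the animals stay still after the light goes off. Infrared photography should not appreciably switch the channel. Differences in expression, larval size or time spent being photographed could affect recovery, but we randomize afterwards, so they should not systematically favour either arm.

Next we give the orange pulse, which is meant to close the channel. We might worry that strong expression with trafficking and export signals leaves some conductance behind, or that prolonged opening shifts chloride gradients and delays movement even after closure. Either could blunt the benefit. However, we are timing crawling itself in the very stock we intend to use, so any such effects are already included in the supposed result.

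The orange light could also go elsewhere, warming the animal or stimulating its own photoreceptors. Agar held at 25 °C limits warming, and larval vision is weak at 595 nm. More decisively, either route would still be an effect of the pulse. We would need to separate them to claim that channel closure is the whole mechanism, but our question is only whether the wait gets shorter.

Finally, we turn video into times. The equal dark interval gives spontaneous recovery the same opportunity in both arms, infrared recording lets us see both equally well, and the scorer is blinded. An error of a few seconds in judging the first crawl cannot explain several minutes, and seeing that gap in all three batches, with about thirty larvae per arm overall, makes chance or one unusual vial a poor explanation.

None of these risks seriously threatens the comparison. We can run the protocol as drafted and, given that result, conclude that the 595 nm pulse shortens the wait for this stock under these conditions.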